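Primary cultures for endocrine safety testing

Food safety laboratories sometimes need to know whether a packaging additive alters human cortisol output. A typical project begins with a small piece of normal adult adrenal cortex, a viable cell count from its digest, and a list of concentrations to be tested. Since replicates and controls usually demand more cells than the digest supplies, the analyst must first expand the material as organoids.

Expansion should take place in matrix-free suspension. Adult adrenocortical cells form organoids by joining one another, a process that gel is thought to impede. Conventional Matrigel embedding tends to produce attached cells, most of which are lost on subculture. Distribute about 30,000 cells per well in complete organoid medium across low-adhesion 24-well plates, and retain the floating aggregates at each three-day feed. Schedule exposures by passage three, after which growth declines, and meet larger demands with more starting wells. Support for this practice is limited, so verify recovery by counting at every passage.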